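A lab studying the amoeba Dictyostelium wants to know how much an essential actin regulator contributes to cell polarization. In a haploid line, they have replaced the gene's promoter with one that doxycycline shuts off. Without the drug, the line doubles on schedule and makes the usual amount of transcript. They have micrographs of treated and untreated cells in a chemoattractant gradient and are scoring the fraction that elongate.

Most people would divide the treated fraction, R, by the untreated fraction, U. To see what that measures, follow how the cells were made.

They began as wild type, with a fraction W. Replacing the promoter multiplied this by some factor b, so U = bW. Doxycycline multiplied it by a second factor d, so R = dbW. Dividing R by U cancels b, and any damage from the replacement vanishes from the answer. The whole effect is:

R/W = (U/W) × (R/U).

If b were one half and the drug did nothing further, you would dismiss a gene needed for at least half the response. Neither doubling time nor average transcript level establishes that b is 1, because neither measures polarization. The procedure follows from needing b.

1. Integrate the gene, with its native promoter and terminator, into the engineered line to make an add-back.
2. Find a dose that lowers the transcript while mostly preserving growth.
3. Score parent, engineered line and add-back together, with and without drug, in independent cultures. This step matters most, because it supplies W.
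4. If the drug affects the parent, divide R by the parent's treated-to-untreated ratio. Report U/W, R/U and R/W.
5. Read U/W first. If its confidence interval rules out a meaningful departure from 1, R/U suffices. A deficit that the add-back repairs implicates the gene, even with R/U near 1. Failed rescue suggests a second mutation, a construct effect or a faulty add-back.
6. Repeat with an independent transformant, and consider stressing untreated cells to expose hidden weakness.

Even R/W may understate complete loss of the gene. How often b departs from 1 is not well established, so measure it for your own line.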